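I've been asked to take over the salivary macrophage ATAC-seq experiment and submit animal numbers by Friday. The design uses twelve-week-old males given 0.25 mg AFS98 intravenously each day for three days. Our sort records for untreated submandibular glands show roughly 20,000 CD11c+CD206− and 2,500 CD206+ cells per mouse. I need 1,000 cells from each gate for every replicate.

I can't infer equal losses from a shared developmental need for CSF1R. The CD11c+ cells should plummet. The CD206+ cells might survive this schedule, but labs disagree about their sensitivity for untested reasons, so I won't rely on it.

I'll pencil in 10% retention for both, leaving 2,000 and 250 cells. A 1.5-fold margin means 1,500 ÷ 250, or six mice per replicate. First, though, I'll request a few treated and isotype males, count each subset per gland, and recalculate. Whichever subset then needs more mice sets my final number.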